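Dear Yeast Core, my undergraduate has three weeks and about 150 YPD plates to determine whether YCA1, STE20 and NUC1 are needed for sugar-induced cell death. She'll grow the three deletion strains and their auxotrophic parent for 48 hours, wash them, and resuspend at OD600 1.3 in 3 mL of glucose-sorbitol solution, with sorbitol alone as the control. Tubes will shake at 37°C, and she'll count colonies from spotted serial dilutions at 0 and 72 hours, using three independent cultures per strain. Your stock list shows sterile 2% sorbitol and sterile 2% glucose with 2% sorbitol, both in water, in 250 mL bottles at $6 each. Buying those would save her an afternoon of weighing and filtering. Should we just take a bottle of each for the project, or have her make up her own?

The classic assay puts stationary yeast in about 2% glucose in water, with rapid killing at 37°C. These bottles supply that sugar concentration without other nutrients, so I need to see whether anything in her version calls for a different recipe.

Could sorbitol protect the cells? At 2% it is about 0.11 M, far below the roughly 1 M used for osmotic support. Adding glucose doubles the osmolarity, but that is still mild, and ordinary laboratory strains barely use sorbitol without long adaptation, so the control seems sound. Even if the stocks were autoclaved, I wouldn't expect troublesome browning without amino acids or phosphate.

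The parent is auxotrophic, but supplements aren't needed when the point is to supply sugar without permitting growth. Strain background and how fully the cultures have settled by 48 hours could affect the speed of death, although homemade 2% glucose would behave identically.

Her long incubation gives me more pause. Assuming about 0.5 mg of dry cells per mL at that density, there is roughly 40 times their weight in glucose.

With so much sugar per cell, I wonder how much of it is needed for killing. A smaller amount might do as well, though the ratio cannot tell me that. I would also naturally assume that two doses which kill the parent equally are equally good for testing mutants.

That assumption turns out to fail, as a matter of laboratory observation that no calculation here would predict. Death reaches its plateau around 10 mM glucose, where losing YCA1, STE20 or NUC1 can raise survival by close to three logs. At the classic 110 mM the parent looks much the same, but that protection can disappear. She could get three convincing negatives from the choice of dose alone.

I'd buy both bottles and have her mix one part glucose stock with ten parts sorbitol, making 44 mL of 10 mM glucose per run. She should test all four strains in that, in undiluted stock and in sorbitol alone. Triplicates at two time points take at most 72 plates, leaving enough for a repeat. The threshold is established for only one background, so if her parent dies substantially less at 10 mM than at 110 mM, she should raise the low dose to 20 mM in the repeat.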